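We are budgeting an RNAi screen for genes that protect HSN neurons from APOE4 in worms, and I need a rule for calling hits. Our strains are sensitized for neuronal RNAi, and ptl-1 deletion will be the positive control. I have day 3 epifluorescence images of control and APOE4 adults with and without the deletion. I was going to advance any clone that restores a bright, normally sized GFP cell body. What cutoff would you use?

Call hits by a fall in the fraction of abnormally routed proximal axons. Your proposed rule could reject your positive control, because losing ptl-1 makes the soma look bigger and fainter even when egg laying is unaffected.

Pilot the assay on your four strains, giving FUdR from mid-to-late L4 and imaging 80–100 of each on day 3. Between soma and vulval muscles, a normal axon either descends directly or runs forward and makes one ventral right-angle turn. Count additional right angles, atypical 45° stretches and forward hooks as abnormal, and compare counts by chi-squared test. Although these look like wiring mistakes, they should be rare at L4, which you should verify.

Keep a second, blinded score for blebs, beads and missing processes or cells, which may or may not be informative in your strains. Check apparently lost somas with differential interference contrast.

Only one laboratory's evidence supports path scoring, so require it to parallel internal hatching in unsterilized siblings before screening. Let the deletion's partial rescue in your pilot guide the cutoff, and retest hits for egg laying.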